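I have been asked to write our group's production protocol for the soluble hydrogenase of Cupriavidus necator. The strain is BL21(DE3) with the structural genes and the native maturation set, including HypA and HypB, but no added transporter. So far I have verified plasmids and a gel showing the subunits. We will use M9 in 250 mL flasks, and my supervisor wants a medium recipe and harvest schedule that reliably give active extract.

The line I can't fill in from my desk is nickel. My instinct is to add 100 µM because BL21 imports it badly. Yet for this enzyme in M9 autoinduction, 1 µM is enough without a transporter, and 25–100 µM is useless or harmful. The IPTG-induced regulatory hydrogenase can benefit from 100 µM even with a permease, and nobody knows why they differ. With labs disagreeing and both figures thinly supported, I need my own curve.

1. I'll estimate demand as mg/L divided by kDa. An assumed 10 mg/L at 200 kDa holds 0.05 µM nickel, which is only a floor because uptake is incomplete.

2. I have HypA and HypB, so 1 µM is my provisional dose. Without them I would try more and expect partial rescue. Adding HoxN1 later could double or triple activity, which extra NiCl2 won't do.

3. IPTG may give inactive enzyme, so I'll use M9 with 0.1% glucose, 2% glycerol, 0.8% lactose, 5% LB, 100 µM ferric ammonium citrate and 1 µM riboflavin, at 22–25°C.

4. The main job is three flasks each at 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2. I'll record density and sample at 36, 38 and 40 hours, since harvesting a few hours late can cost most of the activity.

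5. I'll lyse under argon with 50 mM succinate and follow H2-dependent NAD+ reduction, adding 5 µM NADH to remove the lag. U/mg equals (ΔA340 per minute × assay mL)/(6.22 × path in cm × mg protein).

6. The lowest dose that reaches maximal specific activity goes into the protocol.

A good extract from this strain should give about 2–3 U/mg. If mine fall far short, I'll examine induction, harvest and lysis together with the dose.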